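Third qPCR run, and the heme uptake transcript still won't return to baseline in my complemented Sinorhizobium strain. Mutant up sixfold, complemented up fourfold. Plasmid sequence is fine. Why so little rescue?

My best bet is that the plasmid isn't supplying the right amount of protein, which a correct sequence doesn't guarantee. After three consistent runs, I'd leave the qPCR alone and consider these causes, in order.

- Expression may be wrong. A gene from within an operon may lack its promoter, while extra copies of regulatory DNA can titrate a repressor. Try the coding sequence with a good ribosome binding site behind a tunable promoter.
- The mutation may be polar. If downstream genes are down, complement with the whole operon or make an in-frame deletion.
- Some cells may have lost the plasmid. With a sixfold effect, you'd need about 60% loss to explain this alone. Maintain selection or use a stabilized vector.
- A second mutation may be responsible. Test an independent mutant or sequence the genome, looking at rirA and irr.

To separate these quickly, use your existing cDNA to measure the complementing gene and its downstream neighbor against wild type, with no-RT controls because plasmid DNA carries over. Also plate a culture with and without antibiotic at harvest.

Next time, compare against wild type and mutant carrying empty vector, at the same OD in one batch of medium, since antibiotics and iron levels can shift the baseline. If it's still unclear, restore the gene at its native locus. Failure to rescue then points to a mutation elsewhere.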